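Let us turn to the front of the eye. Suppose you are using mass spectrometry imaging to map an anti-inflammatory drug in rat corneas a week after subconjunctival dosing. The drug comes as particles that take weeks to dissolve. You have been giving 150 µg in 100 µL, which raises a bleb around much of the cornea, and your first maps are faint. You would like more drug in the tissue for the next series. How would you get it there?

A hundred microliters is an enormous volume for a rat eye, and an ocular pharmacologist would stop you right there. You see that wide bleb as absorbing area. But the conjunctiva over it is full of blood vessels and lymphatics, so it may equally be area for losing drug. Pack the same dose into a small deposit and you can get more into the tissue. For the cornea, provisionally think of about threefold.

So first, find how small you can go. Divide the dose by the product of the loading fraction and the highest solids concentration you can inject. At 40% loading and 75 mg/mL, your 150 µg needs five microliters. Assay what comes out of the needle, because particles settle and dead space matters.

Second, place it anteriorly for the cornea, whereas for the retina you would go posteriorly. Write down any backflow.

Third, compare five with a hundred, keeping drug and excipient masses equal and adding only saline.

Fourth, count your animals. Each group needs roughly 1 + 16(s/ln R)² for 80% power at two-sided 5% significance. If s, the pilot standard deviation of natural-log concentrations, is 0.7, and R, the fold difference, is three, you need eight rats. Extra pixels cannot replace rats.

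Fifth, calibrate low enough to quantify the dilute group, and look for active metabolites too. If your drug binds melanin, use pigmented animals and keep pigmented tissues out of your measurement region.

Finally, measure what remains at the injection site, early and late. Is drug missing at once? Suspect reflux or underdosing. Does it fall faster? Suspect clearance.

You do these checks because the evidence is slight and the explanation is still a hypothesis. We do not know the best volume, and solutions, early peaks, polymer-controlled release and other routes may behave differently.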